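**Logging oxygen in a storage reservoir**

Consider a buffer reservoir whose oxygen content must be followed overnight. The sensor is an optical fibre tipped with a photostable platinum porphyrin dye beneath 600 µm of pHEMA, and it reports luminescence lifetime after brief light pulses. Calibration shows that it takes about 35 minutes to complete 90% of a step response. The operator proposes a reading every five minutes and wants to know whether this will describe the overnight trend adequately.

The proposed schedule is suitable. Thick pHEMA calls for a limit on total pulses when it covers a platinum electrode that reduces oxygen, because frequent voltage pulses can make the current grow even with time for replenishment. Here the platinum belongs to a dye read by light, and no electrode reaction occurs. Choose the interval in the usual way, by taking several readings within one response time. Five-minute spacing provides about seven. Record at that rate and convert the lifetimes to oxygen with the normal temperature-compensated calibration.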